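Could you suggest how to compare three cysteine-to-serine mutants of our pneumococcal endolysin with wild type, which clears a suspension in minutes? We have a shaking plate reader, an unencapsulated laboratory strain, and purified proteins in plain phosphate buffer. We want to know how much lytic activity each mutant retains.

Your only guide to timing is your fastest sample, and a window sized for the quick will record latecomers as nonresponders. In Bacillus, one energy-depleting compound triggers the stress response within minutes, while another takes hours, probably because it acts indirectly. Using the first schedule for both misses most of the second response.

A run sized for your wild type could likewise make working mutants look dead. Without reductant, such mutants can do little for an hour, then lyse rapidly and kill about as well as wild type.

Use equal enzyme concentrations and start near an optical density of 0.6. Read every minute for at least three hours, shaking briefly every five minutes. Include parallel wells with 10 mM dithiothreitol, and enzyme-free cells in each buffer. Correct for control decay, fit a sigmoid to each finished curve, and give lag and maximal rate as separate results.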